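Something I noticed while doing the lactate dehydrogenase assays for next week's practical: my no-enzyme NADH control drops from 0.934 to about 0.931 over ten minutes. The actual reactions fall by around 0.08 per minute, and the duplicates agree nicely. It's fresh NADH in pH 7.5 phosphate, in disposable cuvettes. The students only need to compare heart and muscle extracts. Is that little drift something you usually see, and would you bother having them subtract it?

Yes, that little drift is normal, and I wouldn't have them subtract it. It works out at 0.0003 per minute, about 0.4% of your reaction rate, which is far smaller than the students' pipetting error. NADH breaks down slowly in phosphate, and a change of 0.003 is also within the ordinary drift of many spectrophotometers.

I'd still have them watch a no-enzyme cuvette for a minute or two, so they can see for themselves that the reaction needs extract. They can simply use the assay cuvette before adding the enzyme.

For the day itself, make the NADH fresh and keep it on ice, away from light. A concentrated stock keeps better in Tris at about pH 8.5 than in phosphate. Let the assay buffer reach room temperature, and dilute the extracts to give roughly your present rate, which should be comfortably linear for the first couple of minutes. Have everyone use the same pyruvate concentration, since the heart isoenzyme is more readily inhibited by excess pyruvate, and compare activities per milligram of protein or gram of tissue.

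Your assay sounds ready for the class.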